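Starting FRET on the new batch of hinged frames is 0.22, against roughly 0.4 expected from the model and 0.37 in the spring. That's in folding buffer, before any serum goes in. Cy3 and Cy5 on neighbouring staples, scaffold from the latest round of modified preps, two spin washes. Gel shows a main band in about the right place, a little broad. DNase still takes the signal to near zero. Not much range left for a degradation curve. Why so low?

My best bet is that the new modified scaffold folds less well, leaving some hinges open or dye staples unbound. The broad band fits, while the DNase result only shows that some pairs were close together.

1. The scaffold may be too heavily modified, especially if it is phosphorothioate, which may weaken pairing. Fold it beside unmodified scaffold and any spring stock, using identical staples. If only the new prep reads low, check its nucleotide mix and reduce the modified fraction. For small wireframes, aim for about 15 to 20% alpha-thio nucleotides, since folding can suffer by 35% even with a good PCR yield. Your frames may differ, so check by AFM.
2. Free Cy3 staple may be diluting the FRET, since two spin washes often leave some behind. Wash three more times or gel purify, and see whether the value rises.
3. Cy5 may be missing or degraded. Excite it directly and compare with the spring data at matched concentration and settings. If it is weak, refold with a fresh aliquot at fivefold to tenfold excess.

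The quickest check is an unstained gel scanned in the Cy3, Cy5 and FRET channels. Fast-running Cy3 means carryover, weak Cy5 in the main band means an acceptor problem, and both dyes present with little transfer points to folding. Also confirm that the magnesium, gains and correction factors match the spring run.

I would hold off on serum, because misfolded frames may degrade faster. If purification doesn't restore about 0.35, return to the spring scaffold recipe.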